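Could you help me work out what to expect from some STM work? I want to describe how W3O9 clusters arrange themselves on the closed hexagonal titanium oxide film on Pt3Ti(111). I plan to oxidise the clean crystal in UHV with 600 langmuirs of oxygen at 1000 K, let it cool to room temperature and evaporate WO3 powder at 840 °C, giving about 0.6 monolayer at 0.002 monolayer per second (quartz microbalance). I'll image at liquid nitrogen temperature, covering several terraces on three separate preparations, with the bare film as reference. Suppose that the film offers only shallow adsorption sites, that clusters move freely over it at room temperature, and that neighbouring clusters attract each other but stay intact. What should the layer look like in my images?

The number to weigh is your flux of 0.002 monolayer per second, because growth patterns depend on how quickly clusters arrive compared with how quickly they move. Deposition will take about five minutes, and each cluster-sized patch of surface receives a new arrival roughly once in 500 seconds. If a shallow site means a diffusion barrier of 0.2 to 0.3 eV, a rough estimate is a hundred million hops per second or more at room temperature. Each cluster therefore explores a large area and finds neighbours long before further arrivals could trap it where it landed. Changing the rate severalfold would alter the number and size of the islands somewhat, but it would not change the kind of layer you get.

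You should see two-dimensional islands of densely packed clusters, covering about 60% of the surface and separated by patches of essentially bare oxide. With little preference for particular sites, the attraction between clusters sets the arrangement. The likeliest local order is roughly hexagonal close packing, with a spacing near the cluster diameter, on the order of a nanometre. That spacing need not match the film's periodicity, so do not expect an open array with one cluster in each cell of the oxide pattern.

Islands will often start at step edges or defects, and at this coverage many will have merged into larger, irregular patches, possibly with boundaries between differently oriented domains. Within them, the intact clusters should appear as individual protrusions of similar size and apparent height. Isolated clusters should be uncommon and found mostly at defects.

Cooling to liquid nitrogen temperature will largely freeze this arrangement, although the tip may still nudge weakly held clusters at island edges. The exposed areas should look like your bare reference film, and the same island morphology should recur in all three preparations.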